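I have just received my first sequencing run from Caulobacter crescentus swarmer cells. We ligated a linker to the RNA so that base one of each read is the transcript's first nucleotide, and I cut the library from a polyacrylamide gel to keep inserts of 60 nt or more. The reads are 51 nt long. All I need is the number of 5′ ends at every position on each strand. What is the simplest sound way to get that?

Start by looking for 3′ adapter. Despite your cut, it could be in around half the reads, which direct end-to-end alignment would largely throw away. Clip it off, keep base one intact, and map everything. Retry failures as ever shorter exact 5′ prefixes, down to about 15 nt. Then tally starting positions on each strand separately for each insert length, because the loci supplying short inserts may differ from those supplying long ones. Put rescued prefixes with no adapter after them in their own category, as their true length is unknown.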